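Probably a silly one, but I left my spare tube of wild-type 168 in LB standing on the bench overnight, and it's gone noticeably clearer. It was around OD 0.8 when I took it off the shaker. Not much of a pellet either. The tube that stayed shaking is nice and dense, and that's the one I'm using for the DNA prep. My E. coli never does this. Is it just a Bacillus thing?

Yes, it's a Bacillus thing, and nothing is wrong. At OD 0.8, a standing culture uses up its dissolved oxygen within minutes. B. subtilis then struggles to maintain its proton motive force, which normally helps keep its wall-degrading autolysins in check, and the cells digest their own walls. The poor pellet fits, since cells that had simply settled would still be at the bottom. E. coli copes much better without oxygen and is far less prone to autolysis.

Your shaken tube is fine for the DNA prep. Spin it down soon after it comes off the shaker, and freeze the pellet at -20 °C if you aren't extracting straight away. Remember the lysozyme step, typically 30 minutes at 37 °C, if you're using a kit.

Discard the cleared tube, and keep future spares as a streak on a plate or a glycerol stock. When you need healthy cells for microscopy or growth curves, keep them shaking until the moment you use them.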